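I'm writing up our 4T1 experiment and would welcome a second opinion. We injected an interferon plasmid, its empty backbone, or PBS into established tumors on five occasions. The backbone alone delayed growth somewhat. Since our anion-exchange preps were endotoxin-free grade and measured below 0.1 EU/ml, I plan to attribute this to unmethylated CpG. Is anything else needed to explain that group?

That attribution could mistake a contaminant for a property of your DNA, because endotoxin testing overlooks some bacterial stimulants. Repurify with Triton X-114, which may remove most of the delay.

Vortex the backbone with 0.03 volumes of TE-equilibrated detergent, ice it for 15 minutes, hold at 37°C for ten, and centrifuge unchilled. Carry the aqueous top layer through three extractions altogether, then precipitate and wash. As support for this is modest, compare growth using PBS and equal doses of that batch before and after cleanup. Consider CpG only for whatever delay persists.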